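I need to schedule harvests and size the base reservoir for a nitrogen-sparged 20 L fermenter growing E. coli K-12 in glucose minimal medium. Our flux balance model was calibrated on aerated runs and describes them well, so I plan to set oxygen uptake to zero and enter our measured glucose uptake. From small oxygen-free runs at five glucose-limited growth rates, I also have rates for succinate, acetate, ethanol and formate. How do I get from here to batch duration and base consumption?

Both answers depend on how glucose is divided between cells and acids, so replace the model's ATP maintenance first.

Total maintenance is J = NGAM + GAM × μ, where μ is growth rate and NGAM and GAM are the non-growth-associated and growth-associated costs. Fitting makes J absorb any ATP the model overcredits to respiration. It reaches about 70 mmol/gDW/h in fast aerobic growth, but anaerobically it is about 20 and nearly independent of μ. At high fixed uptake, your present settings could underpredict growth by a third to a half and exaggerate acid production.

1. Tabulate growth, uptake and secretion rates for your five conditions.
2. Close oxygen uptake and fix growth and succinate secretion at each condition's values. Use measured biomass composition if you have it.
3. Remove the old maintenance terms, then adjust a single ATP drain until minimum glucose uptake matches the measurement. That drain is J.
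4. Regress J on μ with both slope and intercept free. Accept a slope near zero, since rescaling the aerobic line would preserve the wrong shape.
5. Make the intercept the maintenance reaction's lower bound, and put the slope in the biomass reaction. Change ATP, water, ADP, phosphate and protons together, keeping the ATP used as a building block.
6. Predict the acetate, ethanol and formate rates you left out. Results differ between laboratories, so this check matters for your strain.
7. Confirm that fermentative ATP production roughly covers precursor synthesis plus four ATP per polymerized amino acid, about 35 mmol/gDW/h in fast growth. A large surplus suggests inflated maintenance.

Then estimate exponential batch duration as ln(final biomass/initial biomass)/μ, and base demand by integrating net proton release over the run. Check both against a small batch with excess glucose, and refit if the growth limitation changes.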